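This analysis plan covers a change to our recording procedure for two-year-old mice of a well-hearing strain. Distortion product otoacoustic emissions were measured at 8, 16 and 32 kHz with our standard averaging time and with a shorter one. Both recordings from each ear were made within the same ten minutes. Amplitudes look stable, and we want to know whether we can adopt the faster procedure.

Stable emissions mislead when they are taken as evidence of cell survival over aging. Old mice can maintain them with half or more of the local outer hair cells gone, especially toward the apex. Here, each ear is compared with itself minutes later, so both recordings come from the same cells, however many remain. No histology is needed. We will calculate paired amplitude differences and limits of agreement at each frequency. We will adopt the shorter averaging time if differences fall within ordinary repeatability and responses stay clearly above the noise floor.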